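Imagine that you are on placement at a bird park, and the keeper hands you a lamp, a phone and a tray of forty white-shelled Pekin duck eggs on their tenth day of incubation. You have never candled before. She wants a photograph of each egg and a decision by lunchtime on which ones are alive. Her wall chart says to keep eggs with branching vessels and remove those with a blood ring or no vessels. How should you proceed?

You should follow her chart. Think about where that rule does let a beginner down. In photographs of crested ibis eggs, it passes over a strong indicator of life, a sharply defined border to the air cell. One possible reason the cues differ is that a dark, speckled shell hides vessels and rings. Another is that vessels stand out during only part of development.

Now look at what is on your tray. These are white poultry eggs at Day 10. Light passes readily through the shell, and a living duck embryo of that age has a broad, conspicuous web of vessels. Neither pigment nor timing stands in your way, so when you see no vessels, there is no living network to see.

Turn off the room lights, put the lamp against the broad end of each egg, and take your picture. Return every egg with a branching red network to the incubator. Take out the clear eggs and those with blood rings, and give the keeper her count by lunchtime.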